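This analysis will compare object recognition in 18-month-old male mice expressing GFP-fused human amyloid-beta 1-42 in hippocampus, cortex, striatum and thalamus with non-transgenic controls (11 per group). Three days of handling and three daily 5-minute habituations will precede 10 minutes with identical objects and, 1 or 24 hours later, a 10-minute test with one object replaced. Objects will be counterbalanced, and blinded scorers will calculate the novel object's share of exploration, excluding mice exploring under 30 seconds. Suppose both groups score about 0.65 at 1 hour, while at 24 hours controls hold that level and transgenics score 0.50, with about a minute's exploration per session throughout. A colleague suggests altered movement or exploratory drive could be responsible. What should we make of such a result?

Let's put our colleague's idea on the board, because it's reasonable. The task depends on voluntary exploration, and expression in striatum and thalamus could affect movement or motivation. What would that predict? We'd expect less contact with the objects, poorer initial learning, or weak novelty preference at both delays.

Instead, both groups explore for about a minute throughout, comfortably above our cutoff, so neither unequal exposure nor selective exclusion looks important. Our score is also a proportion, which general slowing wouldn't by itself drive to chance. Most tellingly, transgenics score 0.65 at one hour, so they can reach the objects, distinguish them and prefer the new one. A change in drive would have to erase that preference only at 24 hours while leaving total exploration untouched, which is unlikely.

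Could the task simply be too hard for old mice after a day? Our controls still score 0.65, so that doesn't explain it either.

Provided the group difference across delays holds statistically, we should read this as impaired 24-hour object recognition memory with preserved one-hour memory. Altered movement or exploratory drive is a poor explanation. The pattern fits faster forgetting or weaker consolidation, although this task alone can't separate those from a delayed retrieval problem.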